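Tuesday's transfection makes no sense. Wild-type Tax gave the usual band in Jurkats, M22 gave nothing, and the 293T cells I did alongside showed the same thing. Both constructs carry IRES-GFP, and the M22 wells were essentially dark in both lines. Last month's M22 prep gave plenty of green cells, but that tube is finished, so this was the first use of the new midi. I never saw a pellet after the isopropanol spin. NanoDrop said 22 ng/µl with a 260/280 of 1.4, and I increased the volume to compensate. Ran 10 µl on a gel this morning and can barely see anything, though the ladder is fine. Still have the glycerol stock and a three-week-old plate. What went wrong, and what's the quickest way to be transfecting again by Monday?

The midi failed, most likely because the DNA was lost at the isopropanol step. A true 22 ng/µl would have put 220 ng on the gel and given a bright band, so your cells got very little plasmid. Make a new prep.

1. Today, streak the glycerol stock on a fresh selective plate. If time is tight, also inoculate an overnight culture directly from the stock, which is safer than the old plate.
2. Grow 50 to 100 ml with fresh antibiotic for 14 to 16 hours, within your kit's limit. Miniprep 2 ml first. A poor yield points to the culture, so restart from a fresh colony.
3. For the midi, mix the eluate thoroughly with 0.7 volumes of isopropanol and a little glycogen. Mark the tube's outer side and spin at 15,000 g or more for 30 minutes. Pipette off and keep the supernatant and ethanol wash until you know the yield.
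4. Resuspend in 100 µl. Expect at least several hundred ng/µl and a 260/280 of 1.8 to 1.9, and confirm with a digest.

As a fallback, pooled minipreps will do for 293T cells, though Jurkats prefer low-endotoxin DNA. Split both lines so they're growing well on Monday.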